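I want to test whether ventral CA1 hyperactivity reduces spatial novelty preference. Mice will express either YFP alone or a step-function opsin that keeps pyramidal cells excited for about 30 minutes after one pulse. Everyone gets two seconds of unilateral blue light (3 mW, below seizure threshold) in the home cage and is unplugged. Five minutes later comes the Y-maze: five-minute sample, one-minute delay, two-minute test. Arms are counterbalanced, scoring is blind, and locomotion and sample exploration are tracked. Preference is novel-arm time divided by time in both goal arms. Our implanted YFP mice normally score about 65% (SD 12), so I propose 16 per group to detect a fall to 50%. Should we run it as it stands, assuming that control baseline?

Let's see whether the timing fits first. Five minutes of waiting, five of sampling, one of delay and two of testing make thirteen, comfortably inside the opsin's thirty. So if hyperactivity reduces preference, you should see opsin mice drifting towards 50% while the controls stay near 65%.

What else could produce that gap? The light delivers only 6 mJ, so any warming will be long gone by the maze, and the YFP mice get the same light, surgery and unplugging anyway. Seizures would muddy things, but you're below threshold. Ventral CA1 could affect anxiety or movement, and a mouse that barely samples the maze has little reason to prefer either arm later. You're tracking locomotion and sample exploration, though, so that would show, and your ratio excludes time spent sitting in the start arm. You couldn't necessarily separate forgetting from reduced attraction to novelty, but your claim is about preference, which covers both. Counterbalancing and blinding take care of arm and scorer bias.

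Now, could the controls sit too near chance to leave room for a fall? I'd worry if the 65% came from unoperated animals, but it comes from your own implanted YFP mice. The pulse is given in the home cage, they have five minutes to settle, and they run without a cable. That makes it a reasonable planning figure, and since the actual comparison is against concurrent controls, a shared dip couldn't masquerade as an opsin effect.

As for numbers, a 15-point fall with an SD of 12 is 1.25 standard deviations. With 16 per group, the standard error of the difference is about 4.2 points, giving a little over 90% power at a two-sided 5% level. Unilateral stimulation might produce a smaller fall that you'd miss, but the study is well sized for the effect you've named.

So yes, I'd plan on that baseline and run it as it stands, with 16 per group.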